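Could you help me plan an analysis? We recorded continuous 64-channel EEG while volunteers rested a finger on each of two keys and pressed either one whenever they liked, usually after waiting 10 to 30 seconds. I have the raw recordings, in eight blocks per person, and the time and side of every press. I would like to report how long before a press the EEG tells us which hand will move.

Build the analysis forward from the waiting periods. Press-aligned epochs omit every occasion when similar activity led nowhere. Since slow activity lingers, they can show steadily rising accuracy even when the EEG forecasts nothing.

1. Cut windows at regular times throughout each wait, using only past samples and causal filters.
2. Label each with the next hand, and also with left, right or nothing within, say, 0.5, 1, 2 and 4 seconds. Never regroup windows by time until the press.
3. On held-out blocks with natural class frequencies, measure how much EEG reduces log loss relative to a model without it. Score hand and timing separately, and claim only horizons that succeed.

Any aligned figure needs its own null, which shuffled labels cannot supply. Cluster the EEG into states, estimate their transition matrix and simulate it. Trigger presses from hand-associated states through an independent random gate matched to your press rate. If your classifier produces the same ramp there, its onset is no evidence of an early decision.

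This plan rests on simple models, is unvalidated on recordings and needs plenty of data.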